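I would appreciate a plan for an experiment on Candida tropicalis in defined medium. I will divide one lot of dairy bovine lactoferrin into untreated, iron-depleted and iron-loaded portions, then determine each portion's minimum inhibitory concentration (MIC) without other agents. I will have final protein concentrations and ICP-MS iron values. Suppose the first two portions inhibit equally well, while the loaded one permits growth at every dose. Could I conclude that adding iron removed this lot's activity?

Most people would compare the three MICs directly and attribute the loss to iron, and here that is correct.

Such reasoning goes astray when different products are being compared. A highly pure lactoferrin can stay roughly eightfold weaker than a dairy powder after the same iron removal, so explaining a gap between suppliers requires varying source and iron independently. All your portions come from one lot. Source is already constant, and your conclusion concerns only that lot.

You can proceed in this order.

1. Dissolve a single stock, split it three ways, and set aside the untreated portion.
2. For depletion, give one portion 24 hours of dialysis in pH 3 citrate and another 24 hours in water.
3. For loading, add ferric nitrilotriacetate to the last portion at two irons per protein. Allow 1 hour at pH 7.4, then clear the surplus iron with 48 hours of dialysis in water.
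4. Base every dilution series on the final protein measurement, so that water gained in the tubing cannot pass for reduced activity.
5. Convert your ICP-MS values to saturation by halving the molar ratio of iron to protein.
6. Test the three portions together in replicate, with the same inoculum and medium and your normal growth and sterility controls.
7. Report each MIC with its saturation and the lot number. Where nothing inhibits, give the MIC as greater than the highest concentration tested.

The pattern you describe is the expected one. Active dairy powder loses its measurable activity alone when brought to about 70% saturation. Equal results for the untreated and depleted portions are also unsurprising if the powder starts low in iron, since depletion does not improve such material.

Go ahead with your single lot, and if that pattern appears, report that iron loading abolished its measurable activity under your conditions.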